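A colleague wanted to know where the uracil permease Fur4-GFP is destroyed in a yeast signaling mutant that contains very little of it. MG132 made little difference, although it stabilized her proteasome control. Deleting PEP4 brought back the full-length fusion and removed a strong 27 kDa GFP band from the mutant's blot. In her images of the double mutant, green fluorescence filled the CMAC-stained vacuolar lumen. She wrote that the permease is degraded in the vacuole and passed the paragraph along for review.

Her conclusion is sound. Rescue by PEP4 deletion becomes ambiguous when the recovered protein stays in the cytoplasm with no sign of delivery, because losing vacuolar proteolysis might instead alter the nutrient signals that destabilize it. Here the recovered protein is membrane cargo sitting inside the vacuole, exactly where a direct substrate should collect. The 27 kDa band also shows that GFP is released when Pep4 is present. She has rescue, luminal accumulation and Pep4-dependent cleavage together, so the paragraph can go forward as written.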